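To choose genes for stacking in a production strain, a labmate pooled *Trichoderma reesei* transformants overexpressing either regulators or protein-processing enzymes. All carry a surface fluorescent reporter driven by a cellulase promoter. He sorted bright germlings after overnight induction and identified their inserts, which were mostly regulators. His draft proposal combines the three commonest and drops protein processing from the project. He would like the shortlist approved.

This screen cannot justify dropping protein processing. Germlings can reveal regulator effects, whereas processing variants may resemble the parent, probably because secretion is still light. Rebuild the shortlist after inducing pool and parent mycelium on 2% cellulose for roughly 72 hours. Digest the walls in osmotically stabilized buffer, then sort protoplasts that outshine the parent. Although displayed on the surface, the reporter remains bright enough. Support for this approach is limited, and brightness does not prove secretion, so stack only genes whose clones beat a marker-matched parent in flask enzyme assays.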